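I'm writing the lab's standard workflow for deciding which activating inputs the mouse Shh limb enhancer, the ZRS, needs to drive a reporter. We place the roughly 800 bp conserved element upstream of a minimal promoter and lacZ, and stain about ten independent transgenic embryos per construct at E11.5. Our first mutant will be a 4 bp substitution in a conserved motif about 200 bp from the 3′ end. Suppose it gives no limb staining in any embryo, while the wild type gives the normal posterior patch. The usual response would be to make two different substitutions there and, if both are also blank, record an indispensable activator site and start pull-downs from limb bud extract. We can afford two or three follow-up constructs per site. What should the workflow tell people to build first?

The first worry is that your substitution created a repressor site. Two different substitutions would deal with that, since they are unlikely to create the same thing. Integration effects are a poor explanation for ten independent blanks, given genotyped embryos and a working wild type. Altered spacing doesn't arise, because a substitution preserves length.

So three blank mutants would convince me that the motif is needed in the 800 bp element. But the pull-downs would rest on a further claim, that it supplies activation the enhancer cannot do without. All three mutants retain the same neighbouring DNA. If that DNA restrains the enhancer, and the motif serves to relieve the restraint, every substitution would be blank even though the activating inputs lay elsewhere. You could even recover a specific binding protein and assign it the wrong job.

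Is that worth a construct here? The ZRS combines activation with repression to confine expression posteriorly, and much of its capacity to drive a nearby reporter lies in its 5′ portion. Your motif is about 600 bp in, so you can remove it with its whole downstream flank while keeping that portion intact. The two readings then predict different results. Without an indispensable activator site, the shortened element must stay blank. If the motif counters repression from that flank, removing both should restore staining.

Limb staining from the truncation would therefore rule out an indispensable activating input, although you would still need to distinguish relief of repression from an accidentally created repressor site. A blank would be less informative, because you might have removed other activators too. Either way, one independent substitution is the useful second construct. I can't predict whether the truncation will stain, but I'm confident it tells you more than a third substitution would.

Have the workflow say to build the 3′ truncation first, ending just upstream of the motif, and compare it with the full-length wild type. Follow with one different substitution in the full element, and start pull-downs for a candidate activator only if both are blank.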